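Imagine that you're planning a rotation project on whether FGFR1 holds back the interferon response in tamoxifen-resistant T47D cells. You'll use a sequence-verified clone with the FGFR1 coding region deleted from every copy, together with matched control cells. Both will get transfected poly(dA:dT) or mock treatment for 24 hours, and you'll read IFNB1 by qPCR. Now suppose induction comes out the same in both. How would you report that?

You would report that deleting FGFR1 made no detectable difference to IFNB1 induction in this clone under these conditions.

Some of you will hesitate, because you remember what this stimulus does to a knockdown. When resistant T47D cells carry an FGFR1 hairpin, a day of poly(dA:dT) brings part of the message back. In resistant MCF7 it all comes back, and in neither line do the control cells show a rise. With a hairpin, then, you measure the target in the stimulated harvest before believing a negative.

But think about what that recovery requires. A hairpin acts on RNA and leaves the gene intact, so the cell can keep making new transcripts. Your clone has no FGFR1 coding sequence left to transcribe. Whatever mechanism operates in the hairpin cells, it cannot produce message from DNA that is gone. Checking for returning FGFR1 would add nothing to your genotyping.

So normalize IFNB1 to your reference gene, calculate stimulated over mock for each genotype, and compare those inductions across independent experiments. Give the estimate with its confidence interval, and write it up.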